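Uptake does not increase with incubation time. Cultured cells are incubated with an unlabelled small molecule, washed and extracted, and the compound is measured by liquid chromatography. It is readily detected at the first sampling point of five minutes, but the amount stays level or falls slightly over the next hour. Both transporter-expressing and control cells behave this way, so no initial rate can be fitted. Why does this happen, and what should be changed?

Most likely, uptake has already finished by five minutes. Small, moderately lipophilic molecules can equilibrate by diffusion within seconds to minutes, hiding any transporter contribution. The next possibility is that the signal is compound stuck to cells or plastic, or carried over in medium. Metabolism could also hold the parent compound level while uptake continues into products you aren't measuring, and would explain the slight fall.

To separate these, sample at 0, 15, 30, 60, 120 and 300 seconds, at normal temperature and on ice, with cell-free blanks. Stop by rapid filtration or aspiration and three ice-cold washes, all within about 20 seconds. Analyse the medium too, including a 60-minute sample, and compare fed and unfed cells for new peaks.

If there is an early rise, fit its linear part, cooling to 10 to 15 °C if necessary. Use low micromolar substrate so that diffusion doesn't swamp a saturable carrier, and reduce cell density if more than 10% is taken up. For a weak acid, raising the medium pH also reduces passive entry.

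A high signal at time zero or in blanks indicates binding or carryover, so try 0.1% BSA in the washes or spin the cells through silicone oil. If new peaks appear or total recovery falls with time, look for conjugates by LC-MS or enzymatic hydrolysis. Sum parent and conjugates in moles, separately for cells and medium, and fit the rate to the cell total. With rapid conjugation, the parent alone can hide or even reverse a difference between lines.

Should the lines still match, confirm that the transporter reaches the plasma membrane, then test efflux from preloaded cells or move to oocytes or membrane vesicles.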